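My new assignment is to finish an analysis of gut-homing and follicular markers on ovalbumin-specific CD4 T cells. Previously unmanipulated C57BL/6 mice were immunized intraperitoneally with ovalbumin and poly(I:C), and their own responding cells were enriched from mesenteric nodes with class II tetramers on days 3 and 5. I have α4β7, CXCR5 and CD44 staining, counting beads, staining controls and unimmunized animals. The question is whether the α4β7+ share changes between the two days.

The days and the regimen remind me of a problem with OT-II transfers. Putting in 50,000–200,000 naive cells gives a larger α4β7+ fraction in day 3 nodes than putting in 5,000, the reverse of what competition would predict. Because that excess disappears by day 5, it can distort a time course. For such an experiment I would compare cell doses on both days.

These mice received no cells, though. The tetramers pick out their own repertoire, which began at its natural frequency. Transfer size cannot have inflated anything, and there is no cell dose to titrate. I can compare the days in the normal way.

1. I will gate live, single CD4 T cells, exclude unwanted lineages, and identify tetramer-positive CD44-high responders. The unimmunized animals will show me how much background falls in that gate.

2. I will set the α4β7 and CXCR5 boundaries from the staining controls and apply the same rules to both harvests, so that gating does not create a trend.

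3. I will record the number of responding events per mouse. Endogenous cells are scarce early on, and I need to know how much precision the day 3 samples allow.

4. For each marker, I will calculate 100 × positive responders / all responders in each animal. The beads will give absolute numbers as well, since a subset's share can fall while its number grows.

5. I will subtract the day 3 mean from the day 5 mean and attach a confidence interval, treating mice as independent replicates.

If the interval excludes zero, I will report a change in the α4β7+ share of the node response under this immunization. If it includes zero, I will say that no change was detected and show how large a change remains compatible with the data.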